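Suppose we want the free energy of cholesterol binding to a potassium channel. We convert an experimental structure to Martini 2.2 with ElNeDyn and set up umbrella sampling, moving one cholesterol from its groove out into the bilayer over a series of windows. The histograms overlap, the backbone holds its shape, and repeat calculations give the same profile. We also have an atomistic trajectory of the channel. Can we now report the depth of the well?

First ask what surface the cholesterol was leaving. Those elastic springs join backbone beads. A tryptophan that should lie against the core can still roll out into the membrane, and your profile will converge nicely for the wrong groove. The well could become shallower or deeper.

So, in every window, measure the distance from the tip of each nearby bulky side chain to a core backbone bead. Compare it with your atomistic data, mapped to beads. If a residue stays outward although experiment and atomistic simulation keep it inward, put a harmonic restraint on that distance. Center it on the reference value, with an initial force constant of RT divided by the atomistic variance. Tune for orientation alone, and leave naturally mobile residues free.

Now rebuild the windows from the correct orientation, keeping that restraint active during both equilibration and sampling. Confirm the distances and show both profiles.

We don't know how widespread this behavior is, because the evidence comes from one protein family. Those distances will tell you whether your channel has it.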